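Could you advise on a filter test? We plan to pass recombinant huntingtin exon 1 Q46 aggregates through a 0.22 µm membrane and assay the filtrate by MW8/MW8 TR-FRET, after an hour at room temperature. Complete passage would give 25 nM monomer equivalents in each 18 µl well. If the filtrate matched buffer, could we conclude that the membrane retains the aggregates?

You would be arguing from absent signal in a dilute, unwashed sample. Readouts that require two labels side by side can miss material that is really there, probably because scarce pairs cannot stand out against free label. Your unfiltered aggregates would probably match buffer too, so a membrane that retained nothing could look perfect.

MW8/MW8 TR-FRET needs more than roughly 40 nM of these aggregates and spans only about two log units. Raise the input to around 500 nM final, use 3 ng MW8-terbium and 30 ng MW8-d2 per well, and titrate unfiltered material alongside to establish your own limit. If that is near 40 nM, a blank filtrate would support about 90% removal. To demonstrate much more, use the same pair in washed electrochemiluminescence, which reaches picomolar levels.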